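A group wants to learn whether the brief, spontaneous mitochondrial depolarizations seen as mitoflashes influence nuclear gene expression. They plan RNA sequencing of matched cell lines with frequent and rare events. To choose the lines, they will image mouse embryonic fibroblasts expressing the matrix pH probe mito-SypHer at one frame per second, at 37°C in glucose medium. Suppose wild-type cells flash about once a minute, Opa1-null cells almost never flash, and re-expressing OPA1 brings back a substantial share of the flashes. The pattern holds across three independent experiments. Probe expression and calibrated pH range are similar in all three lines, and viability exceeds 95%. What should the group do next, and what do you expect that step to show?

The biological question concerns depolarizations, but mito-SypHer reports matrix pH. A flash is the alkalinization expected when a voltage drop lets the respiratory chain pump protons faster. Choosing lines by flashes assumes that this coupling works equally well in each.

Similar expression and calibrated range make a defective probe unlikely. High viability argues against dying cells, three experiments against chance, and the rescue against an unrelated clonal quirk. OPA1 therefore seems to matter for the pH signal, but restoring it could repair either the electrical event or the response to it.

One frame per second is adequate for events lasting several seconds. Much slower imaging would miss them, while much faster imaging would add light exposure for little gain. The temperature is physiological, so I see no reason to change it.

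Respiratory reserve is more troubling. With plenty, each depolarization should provoke a clear burst of pumping. With little, the same voltage drop could produce almost no pH change. Opa1-null mitochondria have disordered cristae and impaired respiration, which probably puts them near that lower end. Ample glucose lets such cells stay viable and maintain potential using glycolytic ATP, concealing the weakness. Fragmentation also confines each event to a smaller object.

The null cells could thus depolarize frequently while appearing silent, although results on this separation of flashes from depolarizations differ between laboratories. Sequencing them now could compare lines that differ greatly in fusion, metabolism and stress signaling, yet hardly differ in the events of interest.

Before any sequencing, the group should image membrane potential directly in all three lines, using low, nonquenching TMRM alongside mito-SypHer and counting reversible drops per individual mitochondrion. An uncoupler at the end would confirm that voltage loss is detectable in each line. I expect transient depolarizations to persist in the Opa1-null cells at a substantial rate, without accompanying pH flashes, which would disqualify them as the rare-event line. I am fairly confident that the events persist, though much less sure that their frequency matches wild type.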